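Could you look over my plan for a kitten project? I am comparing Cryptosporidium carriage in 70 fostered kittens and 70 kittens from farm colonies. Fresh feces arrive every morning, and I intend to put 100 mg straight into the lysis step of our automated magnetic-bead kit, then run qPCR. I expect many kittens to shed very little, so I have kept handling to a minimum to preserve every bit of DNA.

Your light shedders are more threatened by inhibitors, which can contaminate almost every direct extract. Add a solvent wash, since DNA barely dissolves in it and should remain with the solids.

Working in a hood with solvent-resistant tubes, mix each 100 mg vigorously with 1 mL chloroform:methanol (2:1). Spin for five minutes, remove the liquids, retain every solid, and dry completely at 40°C before lysis. You may gain three or four cycles.

Support comes from one platform, so pilot split samples. Proceed if spiked control DNA amplifies earlier and known positives come up no later.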